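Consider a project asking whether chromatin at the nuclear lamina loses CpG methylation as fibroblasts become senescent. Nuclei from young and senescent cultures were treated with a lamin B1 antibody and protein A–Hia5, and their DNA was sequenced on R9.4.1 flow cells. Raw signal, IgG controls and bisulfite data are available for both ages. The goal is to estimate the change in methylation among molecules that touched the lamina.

The molecules of interest are selected for carrying 6mA, so their CpGs must be read amid modified adenines. Megalodon's all-context model reports both marks, but nearby 6mA shifts the current and costs it much of its CpG accuracy. A difference in labelling between cultures could then pass for an effect of senescence. Hidden Markov model callers tolerate the shift, even without modelling 6mA.

After Guppy high-accuracy basecalling and minimap2 alignment, run `nanopolish index` and `nanopolish call-methylation`. Count log-likelihood ratios of at least 1.5 as methylated (M) and those of −1.5 or less as unmethylated (U), discarding the rest.

Identify lamina contacts separately, using nanoHiMe to call 6mA in windows of about 50 bp. Begin at a log-likelihood ratio of 32 and tune against IgG. Join the calls by read and position, then compare M/(M + U) in labelled stretches between ages.

Support for this caller choice is limited, so check correlations and mean signed differences against bisulfite, both inside and outside lamina domains, before interpreting any change.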